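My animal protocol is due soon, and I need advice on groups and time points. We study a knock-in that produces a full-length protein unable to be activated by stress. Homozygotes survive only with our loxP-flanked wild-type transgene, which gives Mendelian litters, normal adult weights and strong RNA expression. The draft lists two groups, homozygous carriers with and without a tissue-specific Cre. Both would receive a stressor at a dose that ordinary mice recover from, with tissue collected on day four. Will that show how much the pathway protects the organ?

It may understate the protection, because both groups could be impaired. A transgene that suffices for growth can fall short during acute stress, and your intended controls might die before day four.

Write in four groups: homozygous and heterozygous carriers, each with and without Cre. The Cre-negative heterozygotes, which keep one native working allele, should be the controls. This is the essential change.

Check protein in the organ too, since RNA can greatly exaggerate the supply. If total protein is R times that in noncarriers, about (R − 1)/R is wild type in homozygotes, assuming the mutant amount is unchanged. Any R below 2 puts them under a heterozygote's nominal half, although no protective cutoff is known.

Request a pilot covering all four days, with close monitoring and humane endpoints, because partial rescue can simply delay damage. Then collect before the most vulnerable group worsens, or pilot a lower dose if you need day four.

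Support for this concern is limited, and your line may be fully rescued. Conclude that only if pathway activation, tissue injury and survival all match those of heterozygotes.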